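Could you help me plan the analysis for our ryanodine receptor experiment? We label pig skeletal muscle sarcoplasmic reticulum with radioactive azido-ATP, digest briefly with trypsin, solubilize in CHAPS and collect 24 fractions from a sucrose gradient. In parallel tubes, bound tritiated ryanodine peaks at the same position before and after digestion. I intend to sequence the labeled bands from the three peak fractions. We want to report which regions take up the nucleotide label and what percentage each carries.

Extend the analysis to the whole gradient. Ryanodine reports only on the assembly that still binds it, and a heavily labeled piece could be left near the top. At constant shape and density, sedimentation varies roughly as mass to the two-thirds power, so a 12% loss slows the receptor by only about 8%. Evidence for shedding is narrow, and detergent's role is unproven, but this plan checks your own material.

1. Prepare matched gradients of undigested material and of digests labeled with and without excess ATP.

2. Put all 24 fractions and each pellet on gels, recording stain and radioactivity. This matters most, because it reveals what your three fractions omit.

3. Identify competable bands at every depth by N-terminal sequencing or mass spectrometry. The abundant calcium pump also binds ATP, and receptor fragments may travel beside it. Neither competition nor position tells them apart.

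4. Measure each fragment wherever it settles. Specific labeling per unit mass is (label/stain without competitor) − (label/stain with competitor).

5. For percentages, use competable counts instead. Divide each band's counts by the proportion of its fraction loaded, sum over the gradient for each fragment, and divide by the total for all receptor fragments. If shed regions carry a fraction f, peak-only percentages must be multiplied by (1 − f). Without f, you can describe only label recovered in the peak.

6. Compare your total with label in undigested receptor. Separately, label and digest purified receptor and apply it straight to a gel. Labeled bands found there but not in your peak point to shedding, though purification can affect labeling and cleavage.

7. Draw labeled and unlabeled fragments on one map, keeping precursors with their products. Unlabeled overlaps narrow the candidates, but endpoints estimated from mobility remain uncertain.

The percentages also reflect crosslinking efficiency, so they establish neither affinity nor site number. Widely separated regions could form a single pocket.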